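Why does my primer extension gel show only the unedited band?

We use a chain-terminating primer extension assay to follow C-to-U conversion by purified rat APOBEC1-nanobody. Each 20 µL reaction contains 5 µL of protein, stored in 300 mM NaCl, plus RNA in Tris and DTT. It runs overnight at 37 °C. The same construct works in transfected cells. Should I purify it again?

Best answer: Check salt first. Your protein contributes 300 × 5/20 = 75 mM NaCl, enough to push editing below Sanger detection and plausibly below your gel's. Activity in cells doesn't establish salt tolerance.

Concentrate the stock and use 1.2 µM enzyme at about 20 mM total NaCl. Keep 37 °C overnight, since 25 °C also suppresses editing, and expect roughly 25% conversion. Save cold, salty buffer for holding the enzyme temporarily off during targeting.

Experience differs between labs, so compare 20, 50, 75 and 150 mM yourself, including an enzyme-free lane.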